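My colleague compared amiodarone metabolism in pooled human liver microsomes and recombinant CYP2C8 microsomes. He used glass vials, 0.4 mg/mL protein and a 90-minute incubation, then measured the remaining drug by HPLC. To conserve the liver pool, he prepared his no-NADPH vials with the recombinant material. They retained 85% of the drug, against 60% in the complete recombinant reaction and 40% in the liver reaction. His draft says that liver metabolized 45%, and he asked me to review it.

Subtracting one control from everything is routine, but here it credits the liver enzymes with any extra drug that the liver preparation loses by other means. For something as hydrophobic as amiodarone, that extra loss could reach tens of percentage points, however carefully vessels and protein were matched. It could account for the whole claimed turnover.

The 45% should be deleted, since even labeling it approximate would imply that metabolism had been shown. The sentence should read, "Parent recovery from liver microsomes was 40%; the fraction metabolized was not determined."

For the repeat, I recommend giving each enzyme source its own replicated vials with and without NADPH. He should add a microsome-free blank, non-expressing host microsomes with NADPH, and time-zero measurements. Depletion is then the difference within each pair, divided by starting parent and multiplied by 100. Unequal backgrounds have not been widely characterized, and these pairs will reveal whether amiodarone shows them.

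Should background rival depletion, he should rely on early, linear formation of desethylamiodarone, measured against an authentic standard and corrected for any present in the stock.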